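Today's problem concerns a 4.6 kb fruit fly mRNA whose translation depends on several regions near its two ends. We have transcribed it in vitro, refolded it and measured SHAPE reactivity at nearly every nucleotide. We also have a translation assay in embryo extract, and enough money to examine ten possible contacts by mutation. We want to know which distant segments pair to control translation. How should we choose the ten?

Fold the whole sequence twice, once with SHAPE and once on thermodynamics alone, and take candidates from both. Allow any pairing distance, force only independently verified structures, and sample suboptimal structures in each run.

Why set good data aside for one run? SHAPE adds a pairing energy of m × ln(reactivity + 1) + b. With m = 2.6 and b = −0.8 kcal/mol, reactivities above about 0.36 are penalized. But those reactivities describe the dominant fold in our tube, where a transient or protein-dependent contact may be absent. More sampling or small parameter changes may never bring it back.

Next, pool the long-range helices and label them shared, SHAPE-only or thermodynamics-only. Rank by pairing probability within each class, since averaging buries helices unique to one run. Give four tests to the shared class and three to each of the others, a reasonable but untested split.

Now, you will want to demote thermodynamics-only candidates that have reactive strands or local partners. Keep them. Functional partners can sit in hairpin loops or competing helices, and probing the same sample again cannot exclude them.

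Also consider complementary segments that the SHAPE model brings close without pairing, counting distance as the base pairs crossed between them. Segments a kilobase apart may be separated by only tens of pairs. Treat that as an untested hint.

Finally, mutate each strand separately, then combine the mutations to restore pairing. Suppose the singles retain 0.4 and 0.5 of wild-type activity. Independent defects predict their product, 0.2. A double clearly above that and both singles supports pairing, even with partial rescue. Retest weak effects under competitive or limiting conditions.

The evidence for this strategy is narrow and its false-positive rate unknown, so let your mutants decide. Both folds can also miss real pairings, including pseudoknots. If you want only the dominant in vitro structure, prefer the SHAPE-directed model.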